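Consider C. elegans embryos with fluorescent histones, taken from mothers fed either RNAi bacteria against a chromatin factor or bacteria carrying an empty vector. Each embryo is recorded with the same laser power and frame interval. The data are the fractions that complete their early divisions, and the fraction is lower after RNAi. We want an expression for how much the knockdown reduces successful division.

Let undisturbed controls succeed with probability c, and knockdowns with probability c − d. Recording lowers these by a and b, respectively. The recorded gap is therefore

(c − a) − (c − d − b) = d + (b − a).

Identical settings do not guarantee a = b, because knockdown may weaken tolerance of imaging. A gap can thus appear even when d = 0, however often you replicate.

To isolate d, leave siblings from both groups unrecorded, and count nuclei in all embryos at one age. The unrecorded gap in success estimates d. Subtracting it from the recorded gap estimates b − a.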